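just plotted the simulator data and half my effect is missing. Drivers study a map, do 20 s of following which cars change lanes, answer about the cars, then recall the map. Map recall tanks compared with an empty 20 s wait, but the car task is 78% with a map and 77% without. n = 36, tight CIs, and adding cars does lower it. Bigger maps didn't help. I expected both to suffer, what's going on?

Most likely it comes from nesting the car task inside the map's retention interval. The cars demand attention continuously, while the map can be neglected until later, so drivers can protect the cars and let the map take the whole cost, even if the tasks share a resource. Your measure looks fine: 78% leaves room to move, adding cars lowers it, and the CIs are tight. Bigger maps wouldn't matter if people only maintain what they can with the attention left over.

The second candidate is that answering about the cars does the damage. Your empty wait apparently lacks both the tracking and the question, so some of the loss could come from the report, any extra delay, or just watching traffic. That would hurt the map without ever touching car accuracy.

Third, the map may not need active maintenance. Meaningful layouts can be stored in long-term memory or as verbal directions, costing the car task nothing, while the road scene still disrupts the spatial detail. Brief, arbitrary layouts that are hard to name would reduce that.

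First check whether map recall falls as the number of cars rises, if you varied that with a map present. A graded drop suggests competition during tracking, while a flat one points towards the scene or the report, provided recall is off the floor.

Then give both tasks the same time course. Show the map and mark the target cars together, with time to encode both, and hide the map and markers for the 20 seconds. Show a yes/no probe for each together, and only then cue which one to answer. Calibrate each task to about 75% per driver, and use identical displays in the baselines, including traffic watched passively. Pilot this, since it may not carry over from simple displays to driving, and any new cost could arise during encoding.

Add blocks paying 80:20 and 20:80 for map versus cars, with feedback on both. If favouring the map improves recall and lowers car accuracy, you have your trade-off. If the map cost vanishes without the car question, suspect the report. If passive traffic hurts just as much as tracking, it's visual disruption.

Should the asymmetry survive all that, report it as the finding, with an equivalence test on the car cost. Tracking would then be disrupting map memory without the two drawing on a pool that drivers can freely divide.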